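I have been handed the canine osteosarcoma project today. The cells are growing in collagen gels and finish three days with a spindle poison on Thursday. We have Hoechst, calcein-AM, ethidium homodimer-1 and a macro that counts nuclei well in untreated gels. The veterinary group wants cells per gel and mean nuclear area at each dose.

The macro assumes one nucleus per cell, and disturbing mitosis could break that assumption. A cell without Hoechst signal would vanish from my table, while a fragmented nucleus would count several times. Ethidium might flag neither. Some treatments can hide about half the nuclei, though the evidence is narrow and I need to check this drug myself.

I will use all three dyes and outline bodies from calcein, without nuclear seeds or roundness filters. I will add ethidium-positive dead cells and flag bodies visible only in transmitted light. Each body gets one row, with inseparable colonies listed separately.

Then I will segment DNA independently, assign the pieces to bodies, and score each nucleus as intact, fragmented or undetectable. Undetectable nuclei get a missing area.

For each gel, the group will receive total cells, the fragmented fraction and f, the cells without detectable nuclei divided by all cells. Mean area goes beside f because it describes only the remainder. Blinded manual body counts should agree at every dose, and vehicle f should be near zero.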